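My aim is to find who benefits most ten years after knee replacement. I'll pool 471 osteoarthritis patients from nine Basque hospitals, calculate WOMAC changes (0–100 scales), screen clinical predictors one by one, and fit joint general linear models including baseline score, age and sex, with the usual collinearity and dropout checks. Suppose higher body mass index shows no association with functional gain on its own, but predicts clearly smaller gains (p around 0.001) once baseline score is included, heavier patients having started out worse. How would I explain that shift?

Your two models ask different questions. The first asks whether heavier patients gain fewer points overall, while the second asks whether they gain fewer than lighter patients who started at the same score. After knee replacement, people who start worse usually gain considerably more, because they have more disability to lose and their final scores only partly track their initial ones.

As a rough illustration, suppose heavier patients start 6 points worse and each extra baseline point brings 0.7 points of additional gain. They should then gain about 4 points more than lighter patients. If they actually gain the same, the crude association is zero, but the adjusted model shows a 4-point shortfall.

One concern is that adjusting for an imperfectly measured baseline can itself create an association when groups start apart. With a reliability of roughly 0.85, however, the slope of final score on baseline in this example would move only from 0.30 to about 0.35 after correction. Across a 6-point gap, that explains about 0.3 of the 4 points. Reliability would have to fall to around 0.3 to explain everything, which is implausible for WOMAC function.

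The other concern is causal interpretation. Weight may limit function both before and after surgery, so a persistent weight-related burden could produce this pattern even if the operation relieves the knee equally well. That leaves the prediction valid, but it doesn't show that surgery works less well or that weight loss would close the gap.

I would explain the shift as suppression by baseline score: heavier patients' greater room for improvement masks their poorer outcome at any given starting level. Report that they improve about as much overall, but less than lighter patients of the same baseline function, age and sex, giving both estimates per five BMI units. Include baseline in your screening models too, since a purely one-by-one screen would have discarded this predictor.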